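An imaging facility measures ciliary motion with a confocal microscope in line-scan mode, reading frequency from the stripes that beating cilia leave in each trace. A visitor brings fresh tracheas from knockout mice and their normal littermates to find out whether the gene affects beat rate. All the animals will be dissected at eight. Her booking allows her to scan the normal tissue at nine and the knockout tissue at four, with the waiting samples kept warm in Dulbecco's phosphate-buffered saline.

A hasty result would blame the gene for slowing that developed while the knockout tissue waited.

**Question 1. Why would this happen even with accurate line scans?**

The change occurs in the tissue, so any instrument will report it. Without glucose, tracheal cilia lose something like a quarter of their speed over several hours, and phosphate buffer does not protect them. Plain saline, which also lacks potassium, eventually stops them. Refrigeration is no remedy, because hours at 4 °C can silence nearly half the beating cells.

**Question 2. How should she change the bath and the booking?**

She should make a liter containing 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, giving 150, 4.15 and 10 mM respectively. This supports beat frequency for up to twelve hours with no calcium, magnesium or buffer added. It should replace other solutions for dissection, especially cold saline, and for holding and scanning at 37–37.5 °C without added CO₂.

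Changing only the bath could reverse her error, since glucose-fed tissue accelerates by about a third. She must also alternate genotypes within each slot and compare littermates at equal times after dissection. Any drug test would need time-matched untreated pieces from the same mouse. A rehearsal of the whole day, with L-15 plus 10% fetal bovine serum in parallel, will reveal the drift, which occurs in both media.

**Question 3. Do regular stripes prove that a sample is healthy?**

No, because a line can cross one surviving cell. She should confirm frequency with a one-second camera recording at about 300 frames per second, then film ten seconds at 30 frames per second to count active cells and track 1 µm beads. Net displacement over path length is above 0.9 for fresh tissue and near 0.2 for Brownian motion. The recipe has only slight evidence behind it, so she should check flow, viability and pH herself. Calcium or buffer is still necessary if the gene's effect depends on extracellular calcium or controlled pH.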